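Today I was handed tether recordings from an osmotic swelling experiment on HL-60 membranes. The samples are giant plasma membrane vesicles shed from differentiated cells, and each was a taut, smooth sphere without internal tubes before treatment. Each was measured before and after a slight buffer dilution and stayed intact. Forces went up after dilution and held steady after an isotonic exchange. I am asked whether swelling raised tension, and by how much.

A hasty answer would understate the rise by quoting the force ratio without squaring it. Do I also need to doubt the swelling explanation? That worry belongs to folded cells, whose spare membrane can open at nearly constant tension. Labs disagree there, so I would check each cell type with paired tethers.

These vesicles began taut and smooth, with nothing to unfold. Incoming water must stretch the bilayer, and the usual reading holds. I will report increased tension, calculating (F_after/F_before)² per vesicle at constant bending rigidity, with a confidence interval across vesicles.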